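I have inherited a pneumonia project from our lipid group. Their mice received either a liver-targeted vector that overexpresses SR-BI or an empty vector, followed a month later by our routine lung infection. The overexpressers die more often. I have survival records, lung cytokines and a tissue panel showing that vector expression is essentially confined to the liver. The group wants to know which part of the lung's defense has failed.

Before I blame the lung, I need to look at the adrenals. They get their stored cholesterol from HDL, so a liver that captures more of it could leave them nearly empty and blunt the corticosterone response. My tissue panel cannot exclude that.

I will measure Oil Red O staining as a percentage of cortical area, at rest and 24 hours into infection, and compare corticosterone between the infected groups. A rise from baseline could still be too small.

Then I will repeat survival with steroid and vehicle arms for both vectors. My starting regimen is 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously at challenge, with half doses daily for four more days. Its support is thin and comes from abdominal sepsis, so I will pilot it.

Each steroid arm gets compared with its own vehicle arm, since harming the empty-vector mice would also close the gap. Steroids dampen inflammation directly too, so I will infer an adrenal contribution only if rescue comes with low lipid and low corticosterone.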